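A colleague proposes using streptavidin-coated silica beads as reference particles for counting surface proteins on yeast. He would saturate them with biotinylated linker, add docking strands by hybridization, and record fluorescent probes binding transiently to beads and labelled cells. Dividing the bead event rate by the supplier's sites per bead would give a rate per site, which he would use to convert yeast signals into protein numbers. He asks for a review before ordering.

The detail that matters is that the reference value comes from supplier capacity. On Dynabeads MyOne Streptavidin C1 loaded in this order and to saturation, probe binding reveals about a thousandth of the nominal sites. That finding may or may not extend to silica. If it does, his rate per site would be far too low and his yeast protein numbers greatly inflated.

He should first image one batch beside a noncomplementary control, starting at 500 pM probe with 100 ms frames for 30 minutes. After clustering by bead, merging consecutive-frame localizations and subtracting background, he will have E events per bead. The DNA origami on-rate, 10⁶ M⁻¹ s⁻¹, gives roughly E/0.9 sites. He should refine this by simulating binding with that on-rate and his probe's off-rate until each E is reproduced.

If the count approaches capacity, he can keep the supplier's figure. If it falls far below, it cannot independently calibrate the rate, because it already assumes one. He should then drop the bead calibration and report both samples as origami-equivalent accessible sites using the same on-rate.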